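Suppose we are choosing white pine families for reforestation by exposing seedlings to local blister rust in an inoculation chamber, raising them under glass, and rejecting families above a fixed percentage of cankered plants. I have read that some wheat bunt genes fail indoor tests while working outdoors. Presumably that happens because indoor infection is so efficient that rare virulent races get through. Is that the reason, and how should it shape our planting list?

Before rejecting families, compare their verdicts indoors and at a local field site, using one inoculum batch, similar seedling numbers and a susceptible control.

The need follows from how scores arise. A family's cankered fraction depends on its genetics, the inoculum and the environment. Write the indoor fraction as I, the field fraction as F, and the cutoff as c. Useful resistance is lost whenever F ≤ c < I. A high correlation permits this, since I can track F while lying above it. Extreme checks can stay on their expected sides throughout.

Several bunt genes do fall in that interval after long cold and greenhouse growth. Your rare races are one candidate cause, but the regime itself could be favoring infection and weakening certain genes. Neither account tells you whether pines will show a mismatch.

So wait until the controls are well cankered in both settings, then tabulate each family's verdicts. Select indoors where they agree. For indoor-only failures, continued field testing seems the best starting point. Keep those families as candidates, alongside other resistant stock, and retest them outdoors.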